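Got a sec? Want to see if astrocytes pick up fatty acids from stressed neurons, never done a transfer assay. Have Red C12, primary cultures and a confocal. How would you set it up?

I'd label the neurons, wash them, then culture them facing unlabeled astrocytes on a separate coverslip. Keeping the cells apart makes it easy to tell whose signal is whose.

Grow neurons to about 10 to 14 days in vitro, with as few glia as possible, and astrocytes to roughly 70% confluence. Load the neurons with 2 µM Red C12 for about 16 hours, wash three times with warm medium, and rest them for an hour. Save some conditioned medium beforehand for this, since neurons dislike complete changes. Rinse again, then place the coverslips face to face on small paraffin or Parafilm spacers for four hours.

For stress, I'd start with NMDA, piloting 25 to 100 µM for 15 to 30 minutes in magnesium-free buffer with 10 µM glycine, and washing it out before pairing. Choose a dose that leaves most neurons intact at the endpoint by propidium iodide on sister coverslips, because astrocytes eat labeled debris. If nutrient stress is your interest, do the four hours in HBSS with calcium and magnesium, remembering that this starves the astrocytes too. Keep albumin equal between groups, as it promotes fatty acid release.

Compare stressed with sham-treated neurons, and include unlabeled neurons for background and directly labeled astrocytes as a positive control. Also take a coated, cell-free coverslip through the labeling and washes, which reveals dye carryover.

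Fix in 4% paraformaldehyde for 15 minutes and stain droplets with 1 µg/mL BODIPY 493/503. Avoid methanol and Triton, which extract lipid, and use mild saponin if you need GFAP staining. Acquire sequential stacks at 488 and 561 nm with fixed settings, then measure red intensity within droplets per astrocyte, using about ten fields per condition and three independent preparations.

If the signal is weak, extend the pairing before adding more dye. Inserts are easier to handle but can give less signal, and 0.4 µm pores may hold back large lipid carriers. If you use them, also test unfiltered conditioned medium from labeled neurons, spun at 300 × g for five minutes to remove cells. That medium is also better for asking what carries the lipid.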